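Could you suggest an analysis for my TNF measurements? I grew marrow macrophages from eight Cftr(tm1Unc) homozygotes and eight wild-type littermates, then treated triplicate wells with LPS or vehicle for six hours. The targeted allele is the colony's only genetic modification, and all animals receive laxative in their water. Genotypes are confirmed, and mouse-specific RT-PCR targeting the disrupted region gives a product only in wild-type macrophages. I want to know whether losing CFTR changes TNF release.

Go ahead with the ordinary knockout comparison. Mouse-only checks mislead when donors carry the FABP-hCFTR gut rescue transgene, which supplies human CFTR to macrophages. Your animals have only the targeted allele, so there is no human copy to miss and your verification is appropriate.

Average the triplicates for each condition and treat each mouse as one replicate. Subtract its vehicle value from its LPS value, then compare genotypes with Welch's t-test. Report the difference and its confidence interval as your estimate of how CFTR loss affects induced TNF release.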